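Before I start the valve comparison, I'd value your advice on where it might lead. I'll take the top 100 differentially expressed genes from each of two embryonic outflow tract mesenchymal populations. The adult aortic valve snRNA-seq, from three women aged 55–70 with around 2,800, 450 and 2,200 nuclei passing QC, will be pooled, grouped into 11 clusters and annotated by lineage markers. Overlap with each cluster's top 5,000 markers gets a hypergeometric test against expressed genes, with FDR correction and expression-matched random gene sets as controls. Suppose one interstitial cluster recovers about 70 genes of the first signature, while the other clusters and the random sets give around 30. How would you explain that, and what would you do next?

My first thought is that 5,000 markers is a generous list. If roughly 15,000–17,000 genes are expressed, it should capture about 30 of any 100, just as your controls do. With a chance spread of about five genes, 70 is far beyond that. Abundant genes or deeper sequencing would also lift the expression-matched sets, so list size and detectability don't explain the excess.

Could this merely be one mesenchymal cell resembling another? Generic matrix genes would need to supply most of the 40 extra matches. If the signature comes from contrasting the two embryonic mesenchymal populations, shared genes should largely cancel. A generic resemblance should also raise any other interstitial clusters, and they remain at background. I think it an unlikely main explanation.

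I also wonder about pooling, since two women supply over 90% of the nuclei and a cluster could belong mostly to one. That would limit how widely the finding applies, although a donor or batch effect has little reason to select this particular embryonic signature. The cluster's donor composition will settle it, bearing in mind that the 450-nucleus sample may contribute few cells.

I would conclude that this adult interstitial population expresses a substantial part of the first embryonic population's programme, most plausibly because it descends from that population and has retained it. Overlap alone cannot distinguish retention from later reactivation, or prove ancestry. Next I would score the signature per nucleus within each donor, check that the 70 genes are upregulated and rank well within the marker list, and pick out the transcription factors among them. I would then localise a few in leaflet sections by in situ hybridisation and look for continuous expression in fetal valves, turning to mouse lineage tracing if you want to claim descent.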